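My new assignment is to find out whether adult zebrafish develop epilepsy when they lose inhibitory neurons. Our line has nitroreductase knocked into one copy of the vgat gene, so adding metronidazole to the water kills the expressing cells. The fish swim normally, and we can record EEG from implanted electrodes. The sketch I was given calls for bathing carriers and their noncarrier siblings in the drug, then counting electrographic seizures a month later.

Above all, I must randomize carrier siblings to drug or vehicle and implant them identically. The sketch changes genotype and cell survival together, and an insertion at vgat might itself weaken inhibition. Heterozygous Vgat-FlpO mice can seize after injection and implantation with no cells ablated. The cause is unsettled and may not apply to fish, so my vehicle group will be the check. Normal swimming tells me little.

I also need each fish's starting rate. After recovery, I will aim for a week of baseline recording. At r seizures per day, the chance of seeing none in T recorded days is exp(−rT), and clustering raises it, so brief sessions could falsely reassure me.

I will record through treatment and the following four weeks, since waiting a month could miss the strongest effect. My weekly estimate is the mean change in seizure frequency in treated carriers minus that in vehicle carriers. Treated noncarriers will be a separate check on the drug. If carriers already seize beforehand, I can claim only worsening at most.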